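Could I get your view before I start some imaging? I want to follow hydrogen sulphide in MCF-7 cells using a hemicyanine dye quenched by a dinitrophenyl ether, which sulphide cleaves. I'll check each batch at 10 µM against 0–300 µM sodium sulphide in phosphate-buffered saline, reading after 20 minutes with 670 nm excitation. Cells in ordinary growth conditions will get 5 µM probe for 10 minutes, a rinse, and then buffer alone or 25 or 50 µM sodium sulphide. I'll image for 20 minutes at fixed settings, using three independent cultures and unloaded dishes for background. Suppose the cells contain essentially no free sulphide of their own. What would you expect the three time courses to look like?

With no sulphide of their own, the cells should leave the probe mostly quenched unless something else cleaves it. Glutathione is the obvious candidate, since it is millimolar and your added sulphide is only tens of micromolar. But hydrogen sulphide has a pKa near 7, so most of it is the small, reactive HS⁻ ion, whereas glutathione is bulkier and only a few percent thiolate. Dinitrophenyl ethers generally favour sulphide strongly, and your exposure totals only about half an hour. All three groups also have the same thiols, so any slow cleavage would add a shared baseline, which couldn't explain a difference between doses.

Added sulphide crosses membranes quickly as H₂S, so the response should begin within minutes. Some will escape or be oxidised, and the loaded probe is finite, so doubling the dose needn't double the signal.

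I'd expect the buffer-only cells to stay dim and nearly flat, slightly above the unloaded dishes. The 25 µM cells should brighten steadily, and the 50 µM cells should rise faster and finish brightest, with both curves perhaps levelling off towards 20 minutes.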